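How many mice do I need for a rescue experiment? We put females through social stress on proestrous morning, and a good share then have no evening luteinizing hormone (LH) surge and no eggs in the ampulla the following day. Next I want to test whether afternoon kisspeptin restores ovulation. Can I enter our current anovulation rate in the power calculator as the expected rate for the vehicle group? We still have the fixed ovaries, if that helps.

Your zeros come from the ampulla alone. Eggs move on from there, and some stressed mice without an evening surge have them lower in the oviduct, apparently after ovulating early. Your rate may therefore overstate blockade. A mouse that has already ovulated has no blocked ovulation to rescue, so you could overestimate the possible benefit and use too few animals.

Get a better baseline first. In a pilot, remove both oviducts intact 16 to 17 hours after the expected LH peak, checking that unstressed controls have cumulus-enclosed eggs in swollen ampullae. Wherever the ampulla is empty, needle open the whole tube in buffered saline and write down egg number and location. Base your calculation on the fraction of fully searched mice with both oviducts empty, and score the rescue experiment identically. Even that fraction may include delayed ovulators.

Don't borrow a correction factor, because the evidence is sparse and cohorts vary. Meanwhile, check your fixed ovaries for fresh corpora lutea. So far, you have shown only that normally timed ovulation was disrupted.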